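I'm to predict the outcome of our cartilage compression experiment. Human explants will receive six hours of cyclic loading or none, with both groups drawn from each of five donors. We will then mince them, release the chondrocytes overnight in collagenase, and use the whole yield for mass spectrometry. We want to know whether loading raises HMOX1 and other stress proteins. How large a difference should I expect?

Between the stimulus and the measurement sits a second disturbance, and the cells live through it. Whatever they do about that disturbance will be folded into their apparent response to treatment. I'm reminded of intestinal organoids, which suffer from a normally tolerated dose of interferon gamma just after being broken up. Nobody knows the mechanism, but it warns me that matched controls needn't cancel handling.

Digestion alone can lift HMOX1 about a hundredfold. So I expect high readings in both groups, probably swamping any modest effect of loading, and we might wrongly report that compression does nothing. If loading changes how cells withstand isolation, even the direction of the difference is uncertain.

A rushed digest with a translation inhibitor wouldn't stop signalling or degradation. We have no use for live cells once loading ends, so I'll mince both groups at that moment and fix them in 0.1% paraformaldehyde for 2 hours at 4°C. After washing, an hour of pronase and a night of collagenase should still free the cells and give us roughly 7,000 proteins to compare.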